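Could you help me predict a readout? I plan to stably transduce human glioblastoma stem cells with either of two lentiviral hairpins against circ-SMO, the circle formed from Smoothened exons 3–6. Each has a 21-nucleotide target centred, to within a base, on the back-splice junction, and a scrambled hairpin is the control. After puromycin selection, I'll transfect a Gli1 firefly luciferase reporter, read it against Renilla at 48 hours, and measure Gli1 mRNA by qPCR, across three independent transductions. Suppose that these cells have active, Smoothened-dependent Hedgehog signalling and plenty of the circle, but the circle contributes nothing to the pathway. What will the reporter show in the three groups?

The main thing your hairpins have that the scramble lacks is partial complementarity to linear SMO mRNA. Each half of the junction target also occurs in that message, at the end of exon 6 or the start of exon 3, and losing Smoothened would lower the reporter whatever the circle does. Centring the target, however, leaves only about 10 or 11 matching bases at either site, perhaps a few more if neighbouring exon ends resemble each other. Efficient Argonaute cleavage needs pairing from the seed through the centre and several bases beyond it. One site lacks the seed match, while the other offers a partial match in coding sequence, where repression is usually weak. A substantial loss of Smoothened is therefore unlikely.

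The scramble also has a different seed, so off-target effects won't strictly cancel, and your two nearly identical hairpins could share some. These would have to hit a Hedgehog regulator or one luciferase appreciably, and nothing here suggests that they do. Transduction, puromycin and transfection are common to all three groups, so their effects should largely cancel.

I expect about the same firefly-to-Renilla ratio in all three groups, with each hairpin near 1.0 relative to scramble and all showing active Hedgehog signalling. Gli1 mRNA should likewise be unchanged, even with good depletion of the circle. You can use the same RNA to confirm that the circle has fallen and, with primers outside exons 3–6, that linear SMO has held steady.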